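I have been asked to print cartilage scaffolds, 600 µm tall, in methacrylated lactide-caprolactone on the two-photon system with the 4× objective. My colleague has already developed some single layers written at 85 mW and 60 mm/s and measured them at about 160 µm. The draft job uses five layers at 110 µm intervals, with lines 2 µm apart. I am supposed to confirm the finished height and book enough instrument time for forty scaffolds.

A quick answer would get both the height and the booking wrong. It would give 4 × 110 + 160 = 600 µm and allow time for five layers, although that stack may leave the developer shrunken, twisted or not at all. With such optics, a lone layer can overstate the permissible interval roughly fivefold. I should provisionally budget for about 30 µm, and so for several times as many layers.

The likely reason is that the voxel's fringes cure too weakly to hold neighbouring layers together. This is inferred, and the factor has support from just one setup, so I will verify it here.

First, I will map the powers and speeds at which individual layers survive the solvent, since visible writing can still dissolve away.

Second, I will make 100 × 100 × 600 µm blocks at several of those powers and speeds, retaining the 2 µm lines and the scaffold's substrate treatment. Each combination gets intervals of 10, 20, 30 µm and onward to 110 µm. The bottom of that range is deliberately under a tenth of 160 µm.

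Third, I will develop them exactly like scaffolds and obtain profiles by two-photon fluorescence. I need a record of losses and distortion, plus a plot of height divided by 600 µm against interval.

Fourth, I will treat short, warped or lost blocks as a call for a smaller interval. I cannot count on a stronger beam or a longer dwell to bind layers set too far apart. If a block is whole but oversized, overcuring is my suspect.

Fifth, I will fix the widest interval that reliably preserves shape and height, and only then push the scan faster, trying 150 mm/s and checking survival again.

Last, I will compare images of one scaffold as written and as developed. If it holds, its writing time determines the booking.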